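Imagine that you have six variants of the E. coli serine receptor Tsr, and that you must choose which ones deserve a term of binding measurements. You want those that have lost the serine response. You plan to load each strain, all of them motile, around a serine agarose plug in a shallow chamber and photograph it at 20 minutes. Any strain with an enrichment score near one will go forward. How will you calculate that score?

Beside a plug in this assay, non-swimming ∆fliC cells leave a gap. You might expect them to be scattered evenly, making a perfect picture of no response, but at 20 minutes they aren't there. Please don't conclude that they were repelled. The gap follows from losing the ability to swim, by a mechanism that remains unproven.

Now think about your shortlist. A variant that is blind to serine still swims, so some of its cells wander up to the gel. Divide their density by almost nothing and you get a huge score. You would throw away exactly the variant you were looking for.

So make the denominator a ∆tsr strain of the same background at a serine plug. It swims, and it can't sense serine. Count the same band beside each plug, and divide variant density by ∆tsr density. Run wild type at a buffer-only plug as your second baseline, and at serine to show a full response. Then take forward the variants that resemble the two swimming baselines.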